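Dear colleague,

Strain typing is supposed to confirm that the bacteria recovered from a mouse are the ones you put in. But the standard scheme for Staphylococcus aureus samples so little of the genome that the animal's own bacteria can give an identical result. A colonisation that failed entirely can then be scored as a success.

Immunologists have a similar difficulty in inflamed skin. Cells that probably have a separate ancestry can look like macrophages and stain like them, so macrophages get the credit for their activities. It takes another stain, for Ly6G, to expose the mixture.

Both trust a signature in company where it is no longer unique, which brings me to your project.

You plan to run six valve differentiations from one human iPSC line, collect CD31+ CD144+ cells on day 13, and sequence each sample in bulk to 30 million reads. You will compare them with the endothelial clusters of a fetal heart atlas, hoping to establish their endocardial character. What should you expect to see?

Your samples, too, are defined by a signature broader than the name you will give them, and everything bearing it will be averaged together. Vascular endothelium matches your gate just as the resident bacteria match the typing scheme, and its genes will be ascribed to endocardium as those skin cells' activities are to macrophages. Expect profiles shifted towards the vascular clusters. If a fifth of the cells are vascular, a gene ten times higher in them reads 2.8-fold too high. You might mistake that mixture for a single, half-specified cell type.

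Please add LEPR and CLDN5 to your live sort, choosing antibodies against their extracellular portions. Draw the boundaries with fluorescence-minus-one controls, take CD144+ LEPR+ CLDN5− cells as endocardial-enriched, and put CLDN5+ cells in a separate vascular tube. Resist using NPR3, for although chamber endocardium has it, your valve cells won't. The sort may need adjusting for your line, so before making libraries, check by qPCR that ART4 favours the endocardial tube and PDGFB the vascular one.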